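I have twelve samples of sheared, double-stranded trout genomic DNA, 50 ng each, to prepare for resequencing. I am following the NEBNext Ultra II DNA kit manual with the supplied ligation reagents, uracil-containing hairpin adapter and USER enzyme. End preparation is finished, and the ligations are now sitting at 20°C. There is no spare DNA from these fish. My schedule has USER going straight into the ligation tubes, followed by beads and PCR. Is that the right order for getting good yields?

Add the USER directly to the ligations, just as you have scheduled. Use the volume given in your manual, mix well and incubate at 37°C for the stated time. Then do the kit's bead cleanup, which removes reaction components and excess adapter, and choose the PCR cycle number recommended for your input.

There is a similar-looking preparation in which this order fails. When a hairpin is joined to single-stranded cDNA with T4 DNA ligase and PEG, and the reaction is then heat-inactivated, Thermolabile USER II leaves most ligated hairpins uncut in that mixture. Those samples need a column and fresh buffer before digestion.

Your samples are double-stranded DNA in a kit validated for direct addition, with its own reagents and no heat inactivation between ligation and cleavage. An extra purification would therefore cost you time and irreplaceable DNA for no expected gain. Keep the manufacturer's sequence of steps, and finish with your normal checks of library concentration, fragment size and adapter dimer before pooling the twelve libraries.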